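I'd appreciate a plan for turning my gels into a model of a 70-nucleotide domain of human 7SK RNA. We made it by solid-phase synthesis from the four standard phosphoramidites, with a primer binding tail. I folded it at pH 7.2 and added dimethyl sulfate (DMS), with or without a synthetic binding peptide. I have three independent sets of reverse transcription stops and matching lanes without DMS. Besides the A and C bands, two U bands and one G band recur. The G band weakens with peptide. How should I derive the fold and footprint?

Near neutral pH, DMS methylates mainly the exposed pairing edges of A and C, which is why those bases guide a folding model. When RNA comes from cells, repeatable U stops may additionally signal pseudouridine. The evidence for that is limited and mixed, so anyone with such samples should check by mapping with the carbodiimide CMCT. Your molecule was assembled from standard building blocks and contains no pseudouridine. You can skip that assay and analyze the gels normally.

1. Assign bands against a sequencing ladder, remembering that reverse transcriptase stops one nucleotide before the methylated base. Confirm that plenty of full-length product remains, since heavy modification skews the pattern.

2. Quantify each band, adjust for loading, and subtract the matching lane without DMS. Leave positions dominated by natural stops unscored.

3. Put the replicates on a common scale, check that they agree, and calculate a mean and spread for each position in each condition.

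4. Plot the whole profile, giving the reproducible U and G signals their own symbols. Describe the two U sites as ordinary uridines that may have unusual local surroundings. Those bands alone cannot define a particular motif.

5. Fold the domain using the peptide-free A and C values as restraints, with G and U set to missing just for this calculation. Check that strongly reactive bases fall mostly in loops, bulges or helix ends. A quiet base is not necessarily paired.

6. Compare the free and bound samples at every measurable position, including G and U. Use the customary cutoff of a 1.5-fold change averaged over your three experiments, and avoid ratios between bands that are both close to background.

7. Mark the qualifying changes on the model. If your G band passes, report it as protected in the presence of peptide. Either direct contact or a shift in folding could produce that protection, so leave both open.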